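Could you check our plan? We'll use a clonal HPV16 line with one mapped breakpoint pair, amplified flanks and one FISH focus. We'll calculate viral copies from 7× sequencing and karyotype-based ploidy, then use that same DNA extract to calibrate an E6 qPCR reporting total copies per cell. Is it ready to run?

Drift with passage would be the usual concern, but you are sequencing the very extract that will serve as calibrator.

What made me pause was a pooled count sitting beside a single mapped structure. That misleads when the count is credited to the structure, since anything undetected gets credited too. In lines like yours, a virus-only tandem array can accompany the mapped virus-host array, probably escaping shallow sequencing because it has only two host junctions. A claim about copies at that site would need fiber-FISH and a single-cutter Southern blot first.

You are assigning nothing to a site, however. Read depth and qPCR both count E6 whichever array holds it. Go ahead: multiply ploidy by viral depth over E6, divide by baseline host depth, and make your dilution series.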